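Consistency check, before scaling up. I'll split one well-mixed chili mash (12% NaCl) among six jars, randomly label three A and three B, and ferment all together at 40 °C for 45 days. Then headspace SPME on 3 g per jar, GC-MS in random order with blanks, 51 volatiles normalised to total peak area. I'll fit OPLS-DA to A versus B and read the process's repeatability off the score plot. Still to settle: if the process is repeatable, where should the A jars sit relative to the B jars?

Let's imagine we end up declaring the process inconsistent, despite clean blanks and a randomised run. Where could that come from? A and B are arbitrary labels on the same mash, so they have no systematic difference. But we hand those labels to OPLS-DA and ask it to find a direction that separates them.

How easy is that? Six jars span at most five dimensions after centring, and we have 51 variables. Even slight measurement noise is enough to separate essentially any three from the other three, and the orthogonal components move inconvenient variation off the predictive axis. Blanks cannot reveal this, because it happens in the fitting. Cross-validated Q² will probably be poor, and with only ten distinct splits, a permutation test cannot get below p = 0.1.

So we should expect A and B on opposite sides of the score plot, probably neatly separated, even if the process is highly repeatable. That gap and its marker compounds tell us nothing about consistency. Instead, we should calculate each volatile's coefficient of variation across all six jars and compare it with repeat measurements of one pooled sample and a preset tolerance. On unsupervised PCA, we expect no systematic grouping by label. This establishes jar-to-jar repeatability, while batch-to-batch repeatability needs separate mashes and runs.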